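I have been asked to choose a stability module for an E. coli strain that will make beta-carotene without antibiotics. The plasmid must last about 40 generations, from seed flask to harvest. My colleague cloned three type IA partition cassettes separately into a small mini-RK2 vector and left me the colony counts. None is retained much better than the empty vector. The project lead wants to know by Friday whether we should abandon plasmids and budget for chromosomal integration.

That decision depends on whether these counts really show failed partition, and I cannot tell yet. Type IA ParB loads at parS and spreads along DNA. In these constructs it could reach trfA or the resistance gene and silence them, so a good cassette could score as badly as a dead one. Terminators would not stop it, and I would not trust spacers against a protein that travels kilobases.

I need to confine ParB before ranking anything. Each new insert will run in this order: lac operator, cloning site, complete operon with its promoter and accessory genes, parS, cloning site, lac operator. I will use one symmetric, high-affinity operator per side. The origin, trfA, marker and a xylE reporter will stay outside.

Above all, the backbone needs lacIq. The obstacle is bound LacI, and I cannot count on the host to make enough. Extra repressor could decide whether most cells lose the plasmid or most keep it.

Our medium must therefore be free of lac inducers. If a cassette needs IPTG, I will titrate it and watch for falling retention. I should also check how we intend to induce the carotene genes.

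Before comparing cassettes, I will confirm that the rebuilt empty vector disappears rapidly. Mini-RK2 can be very stable. If ours is, I can weaken the trfA promoter and repress it with KorA and KorB, leaving out IncC.

Then I will grow empty and cassette vectors, each with and without lacIq, in three independent unselected cultures. At 0, 20 and 40 generations, I will plate nonselectively and divide plasmid-bearing colonies by all colonies. Replica plating will check the reporter, and qPCR will check copy number.

Stabilization only with lacIq would suggest that spreading distorted the original counts. The barrier has little direct validation, so these controls belong in our production strain. On Friday I will recommend retesting before we pay for integration.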